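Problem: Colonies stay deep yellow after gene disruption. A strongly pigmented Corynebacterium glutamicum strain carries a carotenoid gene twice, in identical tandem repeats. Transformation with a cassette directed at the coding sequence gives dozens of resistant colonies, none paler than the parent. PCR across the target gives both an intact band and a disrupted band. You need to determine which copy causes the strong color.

The usual response is to declare the copies redundant, but that assumes both were hit. Insertions can be recovered almost exclusively in one repeat, sparing the one responsible, and your two bands cannot distinguish them.

Retype each colony using a primer past the insertion site, paired with an upstream primer outside the repeats for the first copy or a junction primer for the second. Confirm that the duplication persists. Compare both mutant classes if present. Otherwise, examine the untouched copy's upstream region with a reporter and try position-specific targeting, since only disruption establishes necessity.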